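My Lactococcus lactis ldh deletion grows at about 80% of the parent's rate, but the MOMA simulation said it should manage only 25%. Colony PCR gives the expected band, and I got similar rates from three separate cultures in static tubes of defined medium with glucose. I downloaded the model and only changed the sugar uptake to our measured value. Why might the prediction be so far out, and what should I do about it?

Most likely MOMA is too pessimistic. It keeps fluxes near the parent's, whereas L. lactis readily switches to mixed acid fermentation. Check in this order:

1. Run ordinary FBA on the knockout. Growth near 80% or above implicates MOMA's objective, so use FBA.
2. If growth stays low, check for restrictive bounds on pyruvate formate lyase and the ethanol, acetate and butanediol routes. Match amino acid and oxygen uptake to your conditions, since static tubes admit some oxygen for NADH oxidase.
3. Measure supernatant products by HPLC. Substantial lactate suggests activation of the normally silent ldhB, which colony PCR would miss. If so, sequence its promoter and retest your earliest stock.

If the gap persists, constrain the model with the mutant's own uptake and secretion rates, then revisit ATP maintenance.

If only MOMA is off, the arbitrary scaling of reaction coefficients may contribute, since it changes what each rerouting costs. Minimising changes in metabolite turnover (MiMBl) removes that dependence, though it may not close your gap.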